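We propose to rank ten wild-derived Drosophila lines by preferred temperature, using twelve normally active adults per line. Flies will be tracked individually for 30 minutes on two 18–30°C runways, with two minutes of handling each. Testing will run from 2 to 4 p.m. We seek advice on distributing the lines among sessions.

The allocation problem comes from the time allowed per animal. When a fixed window holds only a few measurements, comparisons get scattered across days, and differences between days become hard to separate from those between groups.

You can finish only six flies per afternoon, so you need twenty sessions, none containing every line. Extending the hours would make late-tested lines look warmer, because preference rises during the light period.

Half an hour is a convention from group assays. Individual flies settle within about three minutes, when a single untracked reading gives much the same value as waiting 10–20 minutes. Support for this is limited, so first compare 3, 10 and 20 minutes, starting with a dozen flies each. If drift is small beside the line differences you care about, read once at three minutes. Three afternoons will then suffice, each with four flies from every line, interleaved across both runways.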